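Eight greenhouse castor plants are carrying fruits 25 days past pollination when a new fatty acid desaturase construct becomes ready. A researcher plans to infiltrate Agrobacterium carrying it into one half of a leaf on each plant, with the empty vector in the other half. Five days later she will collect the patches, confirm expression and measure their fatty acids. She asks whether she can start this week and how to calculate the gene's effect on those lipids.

Start this week and use the mean difference between paired leaf halves.

To see why, write each control measurement as C = b + a + error, where b is that leaf's baseline and a is its response to infiltration. The other half gives T = b + a + g + error, where g is the gene's effect. Subtraction removes the shared terms, leaving d = T − C, which equals g plus noise. Average the eight differences to estimate g, and divide their standard deviation by √8 for its standard error. A paired t test has seven degrees of freedom.

This reasoning requires the treated tissue to last until sampling. That requirement fails when Agrobacterium is injected into the endosperm of 20- to 30-day castor seeds that must develop for another three weeks, because almost all abort. Such work has to wait until about day 40 and still loses roughly half its fruits. Here the suspension enters leaves, and no seed is wounded or measured. Fruit age gives no reason to postpone the work or enlarge it.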